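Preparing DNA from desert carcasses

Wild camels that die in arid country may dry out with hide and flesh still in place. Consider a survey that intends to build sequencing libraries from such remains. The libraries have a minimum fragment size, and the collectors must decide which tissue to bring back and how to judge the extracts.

Choosing by yield can sacrifice length. In mummified Portuguese common dolphins, skin provides more and purer DNA, but frozen muscle provides longer fragments, perhaps partly through gentler processing. Results vary among laboratories, and camels need their own check. From a few carcasses, store both tissues frozen and in 96% ethanol, digest for equal times, and compare by gel and long camel-specific PCR. Meanwhile, freeze abundant muscle at −20 °C, and prefer it unless another combination amplifies better. Concentration does not predict integrity, so select the final extracts by electrophoresis.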